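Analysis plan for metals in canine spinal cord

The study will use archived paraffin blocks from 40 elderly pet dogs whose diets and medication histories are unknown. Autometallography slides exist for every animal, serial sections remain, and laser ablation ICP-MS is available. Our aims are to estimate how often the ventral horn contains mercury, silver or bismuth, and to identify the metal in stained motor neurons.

All 40 dogs will undergo elemental mapping, whatever their staining result. Staining requires reactive inorganic deposits, while ablation needs higher concentrations but accepts any chemical form. Selecting animals with either test would therefore risk understating prevalence.

An analyst masked to histology will assess the matching ventral horn on an adjacent section. A positive call will require anatomically coherent signal above blanks and surrounding tissue, away from cut edges.

The primary table will cross staining with mapping. The misleading-negative fraction will be b/(b + d), where b counts dogs positive only on mapping and d counts dogs negative on both, with an exact binomial 95% interval. We assume no value beforehand, because the sparse human evidence cannot be transferred to dogs. Provided controls pass, either positive result will count towards prevalence. Double negatives will be reported as undetected, and chemical form will remain an inference without speciation.

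In double positives, mapped elements will be listed as candidates. Grains will be assigned to silver only if potassium cyanide pretreatment, performed under institutional safety rules, abolishes staining in another section. Resistant grains will suggest mercury or bismuth.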